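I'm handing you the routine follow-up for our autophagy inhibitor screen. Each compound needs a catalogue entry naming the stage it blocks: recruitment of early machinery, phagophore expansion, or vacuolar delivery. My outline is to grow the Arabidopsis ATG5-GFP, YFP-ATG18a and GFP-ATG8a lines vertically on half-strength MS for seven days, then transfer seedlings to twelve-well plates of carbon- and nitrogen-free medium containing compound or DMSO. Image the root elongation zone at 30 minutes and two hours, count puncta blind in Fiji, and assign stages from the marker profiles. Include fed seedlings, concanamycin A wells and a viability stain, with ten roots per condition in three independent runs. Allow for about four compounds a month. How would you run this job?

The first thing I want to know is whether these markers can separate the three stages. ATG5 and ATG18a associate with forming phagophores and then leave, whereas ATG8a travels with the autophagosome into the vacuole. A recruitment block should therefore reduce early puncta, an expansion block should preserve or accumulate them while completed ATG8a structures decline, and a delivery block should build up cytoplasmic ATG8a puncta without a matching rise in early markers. But those predictions assume that stalled structures are bright enough to count. What would I see if expansion stopped very early? ATG5 and ATG18a could be spread over many tiny membranes, none brighter than the background. The root would look just as it does when recruitment fails, and neither concanamycin nor a viability stain would expose the mistake.

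I would keep the imaging, but enter such compounds only as "prevents detectable puncta" until matched roots have been fractionated. At the same dose and 30 minutes, I would homogenize without detergent and blot total, soluble and membrane fractions for ATG5, ATG18a and lipidated ATG8, alongside DMSO samples and fraction markers. Loss of early proteins from the pellet with unchanged totals would support a recruitment block. If they stay while lipidated ATG8 falls, the block probably lies later, in phagophore assembly or expansion.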